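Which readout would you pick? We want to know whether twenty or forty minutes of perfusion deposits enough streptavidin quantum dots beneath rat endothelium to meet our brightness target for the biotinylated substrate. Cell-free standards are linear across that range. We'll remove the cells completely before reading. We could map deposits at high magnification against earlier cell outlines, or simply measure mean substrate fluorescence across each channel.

Nonlinear fluorescence would ordinarily be the worry, but your standards exclude it. The other question with any probe crossing a barrier is whether its path matters, since a total can hide an unexpected way through. These dots appear to traverse cell bodies, and can show about four times the apparent permeability of the smaller avidin. That misleads anyone ranking tracers by size or judging junctions from dot flux.

You are doing neither. Your dots may well go through cells, but each one that reaches the substrate counts towards the target however it arrived. Any still in the cytoplasm leave when the cells do. Knowing the route couldn't change which duration you choose.

Take the mean fluorescence. Flush out free dots, remove the cells as planned, subtract background, and use the shorter perfusion if it meets your target.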